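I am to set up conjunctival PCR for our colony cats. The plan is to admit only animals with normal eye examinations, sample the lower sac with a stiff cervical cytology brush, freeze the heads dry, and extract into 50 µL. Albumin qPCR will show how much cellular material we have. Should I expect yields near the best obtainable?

Inflammatory cells could inflate the host signal, but the eye examinations deal with that.

My expectation of a good yield rests entirely on how hard the tool scrapes. Scraping only frees cells. They count for nothing unless the tool also makes good contact, keeps hold of them and surrenders them during extraction.

A cervical brush probably fits a cat's conjunctival sac poorly, and its bristles may be worse than dense fibres at carrying and releasing so little material. I could easily mistake a mediocre yield for all that the tissue offers.

So my answer is no. In healthy cats, a small flocked swab gives roughly five times more host DNA than this brush, or about 2.5 cycles lower Ct, despite being softer. I'll order flocked swabs and keep the extraction as planned. To confirm the gain here, I'll use both devices on each cat, randomise the eyes, and judge by the within-cat Ct differences, since the raw values will overlap.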